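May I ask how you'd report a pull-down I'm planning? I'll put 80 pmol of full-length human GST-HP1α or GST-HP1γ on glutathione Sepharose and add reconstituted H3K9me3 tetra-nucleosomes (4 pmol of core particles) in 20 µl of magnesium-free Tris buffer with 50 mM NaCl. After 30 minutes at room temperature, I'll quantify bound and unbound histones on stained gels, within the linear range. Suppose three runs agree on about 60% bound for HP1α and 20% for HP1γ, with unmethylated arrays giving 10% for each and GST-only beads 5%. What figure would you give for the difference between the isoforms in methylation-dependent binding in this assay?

I'd start with what each protein binds without the mark. Unmethylated arrays give 10% for both, so the methylation-dependent part is 60 minus 10, or 50 percentage points, for HP1α, and 20 minus 10, or 10 points, for HP1γ. The 5% on GST-only beads is already included in that background, so I wouldn't subtract it again.

Next I'd check whether the amounts could distort the comparison. You have 80 pmol of protein in about 20 µl, nominally 4 µM, against 4 pmol of core particles, which is 1 pmol of arrays carrying 8 pmol of H3 tails. That is a tenfold excess of protein over tails, and neither isoform comes close to pulling down all the input. With the gels in their linear range, both values are usable.

Might the arrays simply be clumping and coming down with the beads? Short arrays in 50 mM NaCl without magnesium should stay soluble, and your GST-only result limits any such carry-over to about 5%. Both isoforms also receive the same arrays, so it couldn't produce the gap between them.

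That leaves how to express it. Dividing 60 by 20 gives threefold, but that includes binding which doesn't need methylation. The corrected comparison is 50 over 10. Since the denominator is small, a shift of two points either way would move the ratio between roughly four and six, so I'd calculate it for each run and show the spread alongside the raw percentages.

I'd report that HP1α gives about fivefold more methylation-dependent binding than HP1γ in this assay: 50% versus 10% of input, a difference of 40 percentage points.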